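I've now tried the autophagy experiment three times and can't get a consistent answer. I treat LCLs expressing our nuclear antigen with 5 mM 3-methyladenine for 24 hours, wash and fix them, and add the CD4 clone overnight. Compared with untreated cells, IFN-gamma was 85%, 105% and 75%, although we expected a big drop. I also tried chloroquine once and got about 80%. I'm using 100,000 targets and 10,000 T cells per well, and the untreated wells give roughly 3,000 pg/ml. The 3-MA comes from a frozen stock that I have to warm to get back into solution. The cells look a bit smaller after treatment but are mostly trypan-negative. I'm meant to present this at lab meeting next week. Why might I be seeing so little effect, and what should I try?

My best bet is that 24 hours is too short. Peptide-class II complexes on LCLs can last for days, so even a complete block of new supply could leave most recognition intact. Your results average 88%, which is consistent with little effect plus ordinary assay scatter, and the chloroquine result fits too.

Treat for 24, 48, 72 and 96 hours, replacing the drug daily and staggering the starts so everything is assayed together. Use equal viable cell numbers and check surface class II. Include treated cells pulsed with limiting peptide, since shrinking cells may simply present everything less well. Also titrate targets from 100,000 down to 3,000, because a saturated clone could hide a substantial drop.

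You can also clear the old epitopes first, so that recognition depends on new supply. Strip the cells in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice, since a brief wash leaves class II largely intact. Neutralise with excess medium, wash, and follow recovery with and without drug. This may not suit every epitope or line, so check viability and that cells fixed straight after stripping give near-background recognition.

Next, the 3-MA may not be blocking autophagy. It precipitates readily, and prolonged exposure in full medium can even promote autophagy. Dissolve it fresh in warm medium at 5 to 10 mM (0.75 to 1.5 mg/ml), and compare it with a selective VPS34 inhibitor such as SAR405 at 1 µM. Blot for LC3-II with and without 100 nM bafilomycin for the last two to four hours. A working inhibitor should reduce the accumulation that bafilomycin causes.

Finally, your epitope may not need autophagy. Some nuclear antigens reach class II through release and uptake by neighbouring cells. To test this, coculture antigen-negative, HLA-matched LCLs with antigen-positive, mismatched ones for several days. Recognition of the mixture, but neither line alone, indicates transfer. ATG5 or ATG7 knockout is the firmer test if the drugs remain ambiguous.

Before lab meeting, I'd prioritise the blot and one time course with titrated targets. If you have room, pulse antigen-negative matched cells with peptide, wash, and fix daily to estimate how long the complexes last. Show your three experiments as individual points, and say that 24 hours of treatment had little effect but doesn't yet rule out autophagy.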